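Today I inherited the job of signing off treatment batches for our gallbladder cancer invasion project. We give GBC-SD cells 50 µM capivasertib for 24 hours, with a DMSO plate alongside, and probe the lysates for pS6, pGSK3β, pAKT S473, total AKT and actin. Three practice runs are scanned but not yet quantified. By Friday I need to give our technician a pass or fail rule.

Ordinarily I would require steady total AKT, but such prolonged ATP-competitive inhibition can reduce the protein, so I would risk failing good batches. Actin will have to vouch for loading. I will divide each treated band/actin value by its DMSO counterpart and pass evenly loaded batches whose pS6 and pGSK3β fall beyond vehicle variation. Losing AKT is acceptable, though never obligatory. Our practice runs can serve as pilots to fix the thresholds and pAKT's direction. I anticipate an increase with capivasertib, but decreases occur in some settings, so I will look first.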